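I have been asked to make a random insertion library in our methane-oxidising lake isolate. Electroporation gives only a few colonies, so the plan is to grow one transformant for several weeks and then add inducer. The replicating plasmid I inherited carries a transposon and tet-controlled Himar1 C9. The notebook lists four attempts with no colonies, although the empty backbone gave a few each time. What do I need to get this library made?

Normally I would keep electroporating C9, but leaky expression could be destroying the donor or disrupting essential genes, though that cause is unproven. I need the most active enzyme this isolate can carry until induction. For brief expansion on a temperature-sensitive plasmid, I would try C9 first. Given these failures, I will use E137K alone, restoring glutamine 131, and add a theophylline riboswitch to the tet control. That combination survives passage and yields insertions in Chlamydia. To check it here, I will passage it under selection beside empty vector for the full expansion period, then induce and count unique chromosomal junctions.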